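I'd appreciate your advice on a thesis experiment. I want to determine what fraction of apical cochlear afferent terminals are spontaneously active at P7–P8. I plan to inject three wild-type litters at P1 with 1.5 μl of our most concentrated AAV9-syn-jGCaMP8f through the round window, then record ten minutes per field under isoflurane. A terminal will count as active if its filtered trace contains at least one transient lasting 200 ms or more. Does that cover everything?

Your result is an absolute fraction, and it will rest entirely on virally labelled terminals. That preparation yields roughly one tenth of the detected transients seen with transgenic GCaMP6, with the reservation that this is a loose comparison of different lines. Terminals with no detected event go into your inactive column, so the fraction could come out much lower. You can't multiply it back up, because active fractions don't scale simply with event rates.

Here is what I would do.

1. Make the main measurement in Snap25-GCaMP6s pups or in floxed GCaMP6f pups carrying NeuroD1-Cre.

2. Keep the ten-minute window and report the fraction with detectable activity in that time. How much real activity escapes these reporters remains an open question.

3. If you still hope to use injected animals, graph their event rates against resting fluorescence and noise, terminal by terminal, to look for missed events.

4. Record a few injected and transgenic pups at the same age and settings, and score them with your 200 ms rule switched on and off.

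5. Accept the virus with a given analysis only if the rates match and any newly admitted events are well clear of the noise. A deficit limited to faint terminals argues for stronger labelling. A deficit that persists in bright terminals means you need injection and strain controls.

You may ask why the virus falls short. The cause hasn't been pinned down. The front-runner is low expression, which would leave small transients indistinguishable from noise. Your filter and duration rule could also remove brief jGCaMP8f signals, or the terminals might really be less active because of the injection or the mouse background.

For the fraction in your thesis, put those three litters' worth of effort into a transgenic line.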